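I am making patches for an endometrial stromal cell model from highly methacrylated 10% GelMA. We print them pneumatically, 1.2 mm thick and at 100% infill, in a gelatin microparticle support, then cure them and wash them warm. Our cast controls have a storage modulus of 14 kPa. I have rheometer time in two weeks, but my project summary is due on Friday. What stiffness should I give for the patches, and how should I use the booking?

Write that you expect roughly 0.7–0.9 kPa, as an order-of-magnitude estimate awaiting measurement. That is your cast value divided by 15–20, and the patches could be softer. Small corrections for dilution and porosity would suggest around 5 kPa, but support particles probably become embedded throughout the ink and wash out as they melt. Your infill setting does nothing to exclude them.

Before the booking, prepare three independent print batches with matching castings, noting extrusion pressures because prints tend to vary more. Test 8 mm punches of both on sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s.

Keep extra pieces in your culture medium for a day at 37 °C, then divide their wet mass by their freeze-dried mass. Saline buffer can exaggerate this ratio. Expect about double the cast swelling, but do not convert that into stiffness.

The divisor has not been established across formulations or baths, so substitute your measured ratio and recheck it when materials change. Retest seeded patches within the first week, as growth may soften them further.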